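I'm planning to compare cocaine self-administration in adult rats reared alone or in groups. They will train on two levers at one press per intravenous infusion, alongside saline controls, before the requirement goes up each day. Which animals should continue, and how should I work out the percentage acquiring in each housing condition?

Continue rats that pass on intake and lever preference, plus high-intake rats lacking only the preference. With nicotine, some adolescent rats like these discriminate once the requirement rises, so dropping them shapes group comparisons. That isn't established for cocaine or adults, so check it in yours.

Fix your intake cutoff and escalation scoring window beforehand. Count retained rats reaching 2:1 active-to-inactive presses as late acquirers. Calculate the housing gap with them as failures, then as acquirers. Retesting only adds passes, so treat neither count as definitive, and publish both with every rat's intake.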